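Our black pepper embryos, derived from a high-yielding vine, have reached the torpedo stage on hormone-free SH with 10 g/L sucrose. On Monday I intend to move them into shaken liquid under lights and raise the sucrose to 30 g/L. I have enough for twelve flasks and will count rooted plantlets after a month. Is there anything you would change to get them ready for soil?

Yes, make Monday's hormone-free SH with 30 g/L glucose and omit sucrose. Sucrose would give you plenty of rooted plantlets, but with taproots so weak that roughly half could die during hardening. Glucose encourages thick, branching roots that usually survive potting straight from the flask at about 30 days.

This is established for very few varieties, so keep at least three flasks on sucrose as a check. Score root thickness, branching and glassiness, and judge by hardened plants per embryo. Leave your multiplying stock on its present medium.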